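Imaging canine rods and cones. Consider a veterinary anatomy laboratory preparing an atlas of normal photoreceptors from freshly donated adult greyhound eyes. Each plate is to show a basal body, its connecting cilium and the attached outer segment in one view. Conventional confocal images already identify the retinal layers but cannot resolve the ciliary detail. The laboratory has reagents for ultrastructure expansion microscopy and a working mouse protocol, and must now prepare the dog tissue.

Canine outer segments need much more fixation to survive expansion than the cilia that carry them. After the mouse treatment of 15 minutes in 4% paraformaldehyde (PFA), they fragment and swell irregularly, probably because their stacked membranes are inadequately stabilized. The cilium survives, making a tubulin image falsely reassuring.

The remedy is to fix roughly a hundred times longer. Although extra crosslinking might be expected to resist swelling, the tissue still enlarges about fourfold, and centrin and CEP290 stay in place.

1. Dissect away the cornea, lens and vitreous. **Immerse the eyecup in 4% PFA for 3 hours, then transfer it to 2% PFA for 24 hours.**
2. Only then take 5 mm punches and free the neural retina from the pigment epithelium. Unfrozen punches retain shape better than cryosections.
3. Incubate overnight in anchoring solution (2% acrylamide, 1.4% formaldehyde) at 37°C.
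4. Allow monomer lacking initiators to penetrate for 90 minutes. Polymerize with initiators on ice for 45 minutes and at 37°C for 60 minutes.
5. Treat with SDS buffer for 90 minutes at 95°C, then expand and immunolabel. Long fixation is not established with milder denaturation.

Preservation is assessed with rhodopsin for rods and cone arrestin for cones, using an unexpanded section to recognize breaks and swelling. Expansion is assessed independently. The ratio of final to initial gel diameter should be about 4.2. The connecting cilium's acetylated tubulin width divided by 201 nm should be about 3.8, assuming this mouse reference applies to dogs. Centrin should appear internal to the axoneme and CEP290 external.

This schedule rests on limited evidence, and the minimum effective duration is unknown. Some antibodies may stain less brightly, and fine rod actin filaments may be undetectable. For weak antibodies or other species, process matched tissue with both schedules and apply the same checks.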